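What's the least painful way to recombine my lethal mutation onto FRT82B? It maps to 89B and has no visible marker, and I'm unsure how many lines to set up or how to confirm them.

Use an FRT82B chromosome carrying Sb, and select for the FRT and against Sb. Because Sb is also at 89B, nearly every recombinant that loses it will have gained your lethal.

Cross your stock to FRT82B Sb, collect virgins carrying the lethal over that chromosome, and mate them to balancer males without Sb, such as TM2/TM6B. Raise the progeny on G418, starting around 0.3 to 0.5 mg/ml of food, to select for the neo marker in the FRT insertion. Test the dose on flies with and without the FRT first. Cross five to ten surviving non-Stubble TM6B males singly to balancer virgins and establish stocks.

If you only have unmarked FRT82B, roughly one in ten resistant males will carry the lethal, so set up 40 to 50 lines. FRT82B with a w+ insertion at 90E is another good shortcut: in a white background, keep about ten resistant, white-eyed males.

Confirm the lethal by failure to complement an independent allele or a deficiency, since the original chromosome could share unrelated lethals. Confirm the FRT by crossing to hs-FLP; FRT82B ubi-GFP and heat shocking young larvae for an hour at 37°C. Bright twin spots in discs show that it works even if the mutant clones die. Keep two or three independent lines.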